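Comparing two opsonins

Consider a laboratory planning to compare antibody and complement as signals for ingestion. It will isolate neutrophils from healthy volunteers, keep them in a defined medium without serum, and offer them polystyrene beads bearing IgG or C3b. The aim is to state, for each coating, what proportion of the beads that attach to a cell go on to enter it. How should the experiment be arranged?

Work in suspension and distinguish internal from external beads. Under these conditions most cell-associated IgG beads are internalized, while a larger share of C3b beads remains outside, although the gap should be established for each bead preparation. Micropipette measurements of speed and tension cannot supply this proportion, and they are similar for the two coatings.

Prepare beads with equal opsonin densities and an Atto647-labeled oligonucleotide. Shake them with neutrophils, ten per cell, for 25 minutes at 37°C. Stop uptake on ice and make two aliquots. One receives buffer, and the other receives complementary quencher oligonucleotide to a final 1 µM. Hold both on ice for ten minutes, fix, and analyze by flow cytometry. Free beads exposed to quencher must go dark.

The internalized fraction equals (quenched mean − background) / (unquenched mean − background).

Means are essential, because a single ingested bead makes a cell positive no matter how many others sit on its surface. Report the fraction for both coatings side by side for each volunteer.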